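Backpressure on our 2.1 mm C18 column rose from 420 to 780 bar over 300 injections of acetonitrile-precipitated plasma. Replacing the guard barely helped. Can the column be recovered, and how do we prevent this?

It may be recoverable. The likeliest cause is fine protein precipitate blocking the inlet frit, followed by phospholipid buildup on the packing. Lipids usually wash off, but a plugged frit is less predictable, so give it half a day at most.

1. Replace the column and guard with a union and check the pressure. If it is abnormally high, work upstream through the tubing, preheater and needle seat, and replace the blocked part.
2. If the column is responsible, remove the guard and run to waste at 0.1 to 0.2 mL/min and 40 °C. Use about 20 column volumes each (roughly 5 mL for a 100 mm column) of 90:10 water/acetonitrile, acetonitrile, isopropanol and acetonitrile again. Slow down for isopropanol, which is viscous. Improvement here suggests lipid.
3. If pressure stays high, backflush at 0.1 mL/min, including 50:50 water/isopropanol with 0.1% formic acid. Improvement now suggests particulates. Check the manufacturer's instructions first, since some columns have a coarser inlet frit and can lose packing.
4. Re-equilibrate and inject a standard. Keep the column if pressure is within about 20% of the original and system suitability passes. Persistent split peaks mean replacement.

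For prevention, sample cleanup matters most. Use at least three volumes of cold acetonitrile, mix thoroughly, chill for 20 minutes, and spin for 10 minutes at 14,000 g, or 20 minutes at about 4,000 g for plates. Transfer the supernatant well clear of the pellet, or use a 0.2 µm filter plate. Spin again after aqueous dilution or overnight storage, because more precipitate often forms, and raise the needle a couple of millimetres.

Fit a 0.2 µm inline filter, since fines can pass through a guard. End each gradient with about five column volumes of 95% organic, and wash with acetonitrile/isopropanol after each batch. Log the starting pressure and change the filter at a 10 to 15% rise. If it still climbs, move to phospholipid removal plates or SPE.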